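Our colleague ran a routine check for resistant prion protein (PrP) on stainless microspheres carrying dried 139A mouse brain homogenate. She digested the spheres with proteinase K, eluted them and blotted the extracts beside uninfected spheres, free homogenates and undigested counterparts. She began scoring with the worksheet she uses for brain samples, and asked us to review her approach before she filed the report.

These bands come from digestion on steel, where resistant PrP can weaken without moving. A brain worksheet demanding a 6–8 kDa decrease could therefore miss it. She should score persistence on infected spheres, at either position, against disappearance from matched uninfected spheres. Both must start with convincing signal, while digestion must clear uninfected homogenate and shift infected homogenate. If uninfected spheres keep signal, she should titrate the enzyme first. Because evidence for unshifted survival is sparse, testing the spheres directly in a seeding assay would provide an independent check.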